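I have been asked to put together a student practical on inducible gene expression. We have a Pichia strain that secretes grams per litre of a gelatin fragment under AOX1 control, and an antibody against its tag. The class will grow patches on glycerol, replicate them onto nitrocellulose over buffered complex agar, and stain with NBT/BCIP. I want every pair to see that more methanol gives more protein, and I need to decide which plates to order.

The usual layout would use a methanol-free plate as the blank, but a producer this strong could be as dark there as on 1%. Leaving glycerol probably loosens repression, and hours of modest secretion onto a membrane may saturate the stain. Adding smaller doses would then give the class more identical patches.

So I need a weak secretor for the demonstration, one making tens of times less protein. I will order 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% plates, expecting its color to build between roughly 0.05 and 0.2%. An empty-vector strain will be the negative control, and the gelatin strain will be the positive. The methanol-free plates go in a separate incubator, away from vapor. Students must wash off the cells, whose phosphatases convert the substrate, and give all membranes for one antigen the same development time.

The evidence for full staining without methanol is slim and the explanation is untested, so I will run the whole exercise myself before writing the handout.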